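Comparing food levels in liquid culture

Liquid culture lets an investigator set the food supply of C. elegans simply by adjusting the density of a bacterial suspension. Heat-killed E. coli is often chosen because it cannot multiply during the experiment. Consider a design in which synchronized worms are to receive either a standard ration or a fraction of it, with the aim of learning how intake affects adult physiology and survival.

Diluting from hatching is unsafe, because halving an adequate heat-killed ration can arrest larvae as dauers. Live food withstands roughly 30- to 40-fold dilution. These margins reflect laboratory experience rather than documented titration.

When larvae must be restricted, first grow three wells of 25–50 eggs on each ration, including the full one. Count adults on days 3–5, confirm dauers by survival in 1% SDS, and use only rations that yield adults with that food batch. Otherwise, rear larvae on a proven full ration, confirm adulthood, then wash and divide them between full and diluted food.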